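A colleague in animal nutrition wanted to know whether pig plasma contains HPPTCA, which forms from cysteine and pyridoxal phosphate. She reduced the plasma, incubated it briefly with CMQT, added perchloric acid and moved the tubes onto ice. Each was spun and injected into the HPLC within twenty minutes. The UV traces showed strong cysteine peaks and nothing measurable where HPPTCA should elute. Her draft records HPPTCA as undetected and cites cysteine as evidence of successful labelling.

These traces cannot establish that HPPTCA is absent, because this preparation would give little signal even if it were present. Cysteine confirms only the fast reaction of free thiols. HPPTCA picks up unused CMQT gradually after acidification, apparently as its ring opens and exposes the sulfur. Twenty minutes on ice is far too little for that step.

She should prepare fresh aliquots, with and without an HPPTCA spike, and keep them on the bench for five hours after adding acid. They must remain acidic, at room temperature and in contact with the excess label. She can then centrifuge and read them at 355 nm against plasma calibrators handled alike. The finished derivative should last at least 48 hours, with cysteine almost unchanged throughout.

The five-hour figure comes from one laboratory and needs checking in her pig plasma. Injecting a spiked preparation every hour and once the next day will locate the plateau. If an endogenous peak emerges, she should also verify that cysteine, cystine and pyridoxal phosphate, each processed alone, give nothing at that position.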